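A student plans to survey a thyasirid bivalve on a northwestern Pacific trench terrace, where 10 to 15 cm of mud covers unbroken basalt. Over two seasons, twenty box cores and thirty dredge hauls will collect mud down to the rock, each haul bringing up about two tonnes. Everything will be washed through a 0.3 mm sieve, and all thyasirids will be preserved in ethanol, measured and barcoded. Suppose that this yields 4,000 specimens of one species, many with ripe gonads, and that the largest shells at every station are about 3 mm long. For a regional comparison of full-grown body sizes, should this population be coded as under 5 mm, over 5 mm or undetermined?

A ceiling of 3 mm only tells me about full-grown size if bigger animals would have been caught. Thyasirids can burrow well below the surface, so I can imagine a survey repeatedly collecting small individuals while the large ones sit beneath the gear. Ripe gonads wouldn't settle that, since bivalves often reproduce long before they stop growing.

Here, though, I can't find anywhere for those large animals to hide. The mud is only 10 to 15 cm deep, the sampling reaches the rock, and unbroken basalt offers no deeper refuge. Even if a dredge sometimes skimmed, the twenty box cores would cover the whole sediment column. Large adults might be rare or patchy, but thirty hauls amount to about sixty tonnes of mud, and the same ceiling appears at every station. With none among 4,000 specimens, a larger class would have to be too scarce or localised to characterise this population.

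Could processing remove them? Dredging can break thin shells, but I wouldn't expect it to destroy every large one while sparing thousands of small ones, especially with gentler cores alongside. The 0.3 mm sieve loses only the tiniest juveniles. Ethanol shrinks soft tissue without appreciably shortening shells, and barcoding every thyasirid prevents large adults from being filed under another name.

I also wonder about a single young cohort, or a nursery whose occupants grow up elsewhere. Two seasons need not span a deep-sea lifetime, but widespread ripeness and a consistent upper size fit small adults much better than uniformly unfinished growth. Wholesale emigration is implausible for these sedentary burrowers. Larger members of the species elsewhere would not change the value for this terrace.

I would code this population as under 5 mm, with a maximum shell length of about 3 mm. Given those results, I would be highly confident that this represents its full-grown size.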